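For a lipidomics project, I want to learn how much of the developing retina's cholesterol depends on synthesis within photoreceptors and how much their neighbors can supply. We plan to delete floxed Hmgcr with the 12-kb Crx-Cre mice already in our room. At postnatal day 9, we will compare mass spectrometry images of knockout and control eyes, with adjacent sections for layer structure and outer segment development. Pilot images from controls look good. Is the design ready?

Sections from a conditional knockout reflect every tissue in which Cre has acted. Your 12-kb driver also recombines in brain and in pigment epithelium, one of the very suppliers you want intact. Losing an essential enzyme so widely could distort retinal layers and sicken pups, confounding the lipid maps. Switch to the 219-kb BAC-Crx-Cre, which can expose outer segment defects while preserving lamination and growth. Support for this comes from chaperone genes alone, so breed a tdTomato reporter litter and confirm fluorescent photoreceptors and unlabeled epithelium before collecting samples.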